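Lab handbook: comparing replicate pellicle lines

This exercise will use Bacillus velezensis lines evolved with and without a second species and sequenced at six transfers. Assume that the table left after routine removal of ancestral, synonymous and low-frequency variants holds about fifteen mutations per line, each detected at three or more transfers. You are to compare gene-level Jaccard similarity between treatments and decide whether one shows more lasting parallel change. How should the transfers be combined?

Pool all the mutations within each line and run the ordinary comparison. Pooling can mislead when mutations detected only once fall in unshared genes, swelling the union without increasing the intersection. Every mutation in this table appears at least three times, so a persistence filter would return exactly the same gene sets.

1. Make one set of mutated genes per line, counting each gene once. The index measures presence, so repeated hits earn no extra weight.
2. Keep fluctuating mutations along with fixed ones, because a mutation need not take over to persist.
3. Calculate J = |A∩B| / |A∪B| for every pair within a treatment, and subtract one treatment's mean from the other's. This gap is your effect size.
4. Permute treatment labels among whole lines and recalculate the gap each time. Pairs that share a line are not independent observations.
5. Assign any difference to the coculture setup as a whole, since DNA mixing and read mapping differ along with the partner.

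Report the gap and its permutation test as your comparison of lasting parallelism, stating that the table contains no single-time-point mutations.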